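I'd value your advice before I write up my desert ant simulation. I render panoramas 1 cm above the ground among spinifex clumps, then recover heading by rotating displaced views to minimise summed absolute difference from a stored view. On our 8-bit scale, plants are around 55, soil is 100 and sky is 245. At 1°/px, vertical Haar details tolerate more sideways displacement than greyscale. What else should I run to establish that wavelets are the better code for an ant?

Your sky sits 190 levels above your plants, while soil and plants differ by only 45. A mismatched skyline pixel therefore costs about four times as much as a plant-soil mismatch, probably locking greyscale onto the fast-shifting outlines of close clumps. Haar details escape much of this because uniform sky gives zero coefficients.

Start by exporting the renderer's sky mask, inspecting it, and setting those pixels to zero in stored and displaced views. Keep all other values. Sky-to-plant contrast then falls to 55. Use this as your principal comparator, and show the original greyscale beside it. Be prepared for pixels to overtake wavelets at 1°/px, which would remove your claim at that resolution.

Then sweep 0.5, 1, 2 and 4°/px, recording the displacement at which a tenth of locations err by over 22.5°. Wavelets have their best chance at 0.5°/px, where distant spinifex still supplies fine detail. Check other error cutoffs, 5° and 10° of pitch and roll, and an obstruction. Rankings may not transfer between habitats, so claim superiority only where your wavelets beat the zero-sky pixels.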